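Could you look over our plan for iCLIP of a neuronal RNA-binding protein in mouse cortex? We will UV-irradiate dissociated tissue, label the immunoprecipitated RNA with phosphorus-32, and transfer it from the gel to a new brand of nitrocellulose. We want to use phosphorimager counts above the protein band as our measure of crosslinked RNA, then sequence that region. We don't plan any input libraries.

A quick reading would credit every count to crosslinking, and could overstate your yield. In human cell eCLIP with biotin labelling, certain nitrocellulose products give about a tenth as much signal with no irradiation at all. That figure may not apply to radiolabelled cortex, so start by measuring your own.

Divide the dissociated tissue equally and irradiate one half. Immunoprecipitate and label both identically, transfer them to one sheet of the new brand, and compare counts in the area you will excise. Do this even if the brand carries little contaminating RNA, since such a product can still give more no-UV signal than your old one.

A faint control is no reason by itself to abandon the membrane. However, the reassurance that profiles agree across membranes comes from eCLIP normalized to size-matched input, which your design lacks. The rough eCLIP warning level of a fifth can't certify your libraries either. If the control is blank, proceed. If it is visible, make pilot libraries on this and a lower-background product, and adopt the new brand if sites agree about as well as same-membrane replicates.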